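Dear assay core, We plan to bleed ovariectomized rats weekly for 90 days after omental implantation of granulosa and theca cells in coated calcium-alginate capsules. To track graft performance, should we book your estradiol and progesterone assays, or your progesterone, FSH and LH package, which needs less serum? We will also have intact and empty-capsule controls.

The package would let some signals vouch for another over months in which the implant's material may alter. Outputs that agree at first can then part company, leaving the unmeasured one to fail unnoticed.

With your capsules, estradiol can decrease from around day 40-60 while all three hormones in the package stay put, even with viable cells and little scarring. You would record success and miss the loss. This happens in some labs' implants and not in others', for reasons unknown, so it must be measured.

Book estradiol and progesterone for every bleed through day 90, adding gonadotropins when serum allows. Save early and late explants for mineral staining. Should estradiol fall with progesterone unchanged, look to the gel, which may be calcifying, before blaming luteinization. The follow-up would be strontium-gelled capsules, a promising but little-tested remedy, run beside your calcium ones.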